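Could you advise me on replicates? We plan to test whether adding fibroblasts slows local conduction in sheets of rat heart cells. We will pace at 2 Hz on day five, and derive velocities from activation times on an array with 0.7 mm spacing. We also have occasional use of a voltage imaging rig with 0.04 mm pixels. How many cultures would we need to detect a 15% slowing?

Before calculating that, I would ask whether your treatment changes something else that enters the readout. If it does, the groups acquire different biases, which replication never averages out. In older people, for instance, low spinal fluid proteins can seem linked to white matter damage, possibly because enlarged fluid cavities both dilute the proteins and contaminate the scan.

Your extra variable is the shape of the wavefront, since fibroblasts may force detours between electrodes. In the cortex of anaesthetised mice, coarse grids make convoluted waves seem faster and more planar, probably because timing gradients in different directions partly cancel. Two conditions can even change order on an identical grid. I can only suspect this in heart cells, where the bias could run either way: cancellation would shrink or reverse your slowing, while the unseen extra path length of detours would exaggerate it. Excellent plane fits on the array would not rule it out, because the same averaging erases the detours.

Spend your imaging time on a pilot with both kinds of culture. Pool the pixels progressively from 0.04 to about 0.7 mm, redetect activation at each level, and graph speed and planarity against spacing. If the slowing is similar throughout, calculate your numbers from the variation between independent cultures on the array. If it grows, fades or reverses, report that dependence on scale, and size the study for optical measurements instead.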